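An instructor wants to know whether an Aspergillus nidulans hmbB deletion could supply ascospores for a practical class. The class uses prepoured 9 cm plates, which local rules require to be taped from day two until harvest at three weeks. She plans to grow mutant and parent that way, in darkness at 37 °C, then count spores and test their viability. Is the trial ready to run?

Two strains will share one aeration regime, and a common setting tends to underrate the candidate whose optimum lies elsewhere. That does happen to hmbB deletions. They make tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, yet form some of normal size at the colony perimeter on 40–45 mL of unsealed agar, probably through intermediate oxygen restriction. These fill over four to six weeks while losing viability.

To mislead, however, the result must be applied to conditions other than those tested. This instructor's trial reproduces exactly the conditions that her students must use. A poor yield would correctly show that the strain is unsuitable for the class, whatever it can do elsewhere. She should run the trial as written, with the prepoured plates, the tape and the three-week harvest, and decide from the number of viable spores.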